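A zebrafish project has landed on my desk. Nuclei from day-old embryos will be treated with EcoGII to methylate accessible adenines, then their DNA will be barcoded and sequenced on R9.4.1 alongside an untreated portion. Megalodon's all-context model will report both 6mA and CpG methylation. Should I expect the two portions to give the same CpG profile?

Their true profiles should match, but one portion has an extra modification contributing to the same readout. A caller can misjudge an unchanged feature when its surroundings change, probably because the overall pattern becomes unfamiliar.

I therefore suspect that the profiles will diverge in accessible DNA, where EcoGII adds most 6mA, and that this could pass for a treatment effect. I can't predict the direction, and applying this to fish and EcoGII is an extrapolation.

What is known for adenine-methylated R9.4.1 reads is that this joint model calls CpGs much less accurately, while hidden Markov model callers cope without modelling 6mA. I'll use Nanopolish for CpGs, dropping log-likelihood ratios between −1.5 and 1.5, and call 6mA separately in approximately 50-bp windows. Then I'll compare treated and untreated portions within heavily labelled regions, where the Nanopolish values should agree more closely than Megalodon's.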